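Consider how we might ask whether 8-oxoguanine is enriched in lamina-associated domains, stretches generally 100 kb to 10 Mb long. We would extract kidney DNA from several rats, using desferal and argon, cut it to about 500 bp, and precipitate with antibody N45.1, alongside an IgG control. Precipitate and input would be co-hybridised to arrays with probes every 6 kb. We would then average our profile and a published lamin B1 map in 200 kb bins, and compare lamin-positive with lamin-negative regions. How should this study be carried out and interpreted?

We can proceed as designed, calculating normalised log2 precipitate-to-input ratios for each rat, averaging them in 200 kb bins, and classifying those bins by lamin B1 signal. We would report the difference between lamin-positive and lamin-negative regions, with an interval obtained by resampling long chromosomal blocks, since neighbouring bins are correlated. A higher signal in lamin-positive regions, consistent across rats and absent with IgG, would indicate that 8-oxoguanine is relatively enriched in those domains.

We might wonder whether the bin size could manufacture this relationship. To mislead us seriously, bins would have to be wider than most domains, mixing them with their surroundings. Here, a 1 Mb domain spans five bins, and each bin averages about 33 probes, which usefully reduces noise. Only boundaries and the smallest domains will blur, and that tends to weaken a real contrast slightly. Averaging two unrelated profiles would not give them a systematic association. We can therefore keep 200 kb bins and interpret the result at the scale of whole domains.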